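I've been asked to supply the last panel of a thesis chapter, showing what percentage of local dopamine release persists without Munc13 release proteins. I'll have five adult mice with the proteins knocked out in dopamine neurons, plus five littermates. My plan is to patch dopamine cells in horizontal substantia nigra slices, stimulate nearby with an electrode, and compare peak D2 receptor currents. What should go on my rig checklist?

About half of the evoked current in these mutant slices disappears reversibly in UK14,304, an α2 adrenergic agonist, whereas controls lose only about a sixth. Simply dividing mutant by control would conceal that. It would also inflate my percentage if, as seems likely, the drug is silencing norepinephrine axons near my electrode.

So I need sixteen extra minutes on several cells of each genotype. I'll hold at −55 mV with AMPA, NMDA, GABA-A and GABA-B receptors blocked, giving five 250 µA pulses at 40 Hz every minute. I'll average three steady peaks at baseline, after eight minutes in 1 µM UK14,304, and after eight minutes in 1 µM idazoxan, the antagonist.

No drop means I keep the plain ratio. A drop without recovery makes me suspect the recording and run vehicle. With recovery, I'll call the difference α2-sensitive and try a second mutant-to-control percentage from the in-drug values, averaging within mice and bootstrapping mice for intervals. My panel will show baseline and drug-resistant amplitudes, with the two percentages side by side.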